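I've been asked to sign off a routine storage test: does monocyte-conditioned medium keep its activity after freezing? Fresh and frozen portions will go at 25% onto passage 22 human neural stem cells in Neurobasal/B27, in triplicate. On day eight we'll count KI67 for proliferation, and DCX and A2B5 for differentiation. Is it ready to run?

This test passes whenever two samples look alike. But if the reporting cells can't express an activity, samples with and without it will look alike too, and what cells can express depends on how they're kept.

Ours would be in Neurobasal/B27, which can conceal the DCX and A2B5 increases, at a passage where the A2B5 response may be lost anyway. That is unexplained, and known from only one line. Still, KI67 could fall equally with both portions, and I'd approve freezing without knowing whether the differentiating activity survives it.

So it isn't ready, because flat markers here would be uninterpretable. I'll get a vial below passage 10 and use KnockOut DMEM/F-12 with 2% B27, keeping Neurobasal/B27 as a comparison. Both portions will go on at 5%, 12.5% and 25%, with matching cell-free medium. I'll judge the frozen portion only once the fresh one raises both markers.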